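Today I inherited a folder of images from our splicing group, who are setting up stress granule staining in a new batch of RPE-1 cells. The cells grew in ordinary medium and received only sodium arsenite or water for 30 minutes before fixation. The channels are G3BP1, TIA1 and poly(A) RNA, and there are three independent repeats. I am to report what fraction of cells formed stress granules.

A hasty count could mistake other puncta for stress granules, or overlook suppression, if these were unstressed cells with splicing, transcription or export disrupted. Here, though, the sole treatment was arsenite, the standard inducer of canonical granules. These markers and the water control therefore answer the question.

I will segment the cells, apply the same size and intensity cutoffs throughout, and count those with cytoplasmic foci positive in all three channels. After checking some fields by eye, I will report each repeat's percentage as cells with stress granules.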